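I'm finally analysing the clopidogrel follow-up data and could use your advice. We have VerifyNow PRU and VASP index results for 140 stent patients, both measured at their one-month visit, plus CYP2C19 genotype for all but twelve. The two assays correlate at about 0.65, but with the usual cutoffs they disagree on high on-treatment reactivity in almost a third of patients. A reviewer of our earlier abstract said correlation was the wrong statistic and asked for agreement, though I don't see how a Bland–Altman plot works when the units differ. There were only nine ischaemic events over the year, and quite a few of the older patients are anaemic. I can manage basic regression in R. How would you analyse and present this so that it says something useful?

I'd make this a paper about classification agreement and why the assays disagree. You're right that Bland–Altman doesn't suit different units.

- Show a scatterplot with prespecified cutoffs (usually PRU above 208 and VASP index at least 50%), marking anaemic patients.
- Report the two-by-two counts, positive and negative agreement, and kappa with confidence intervals. McNemar's test shows whether one assay flags more patients.
- Fit lm(PRU ~ VASP + haemoglobin + age). Low haematocrit inflates PRU but barely affects VASP, so anaemia may explain some discordance.
- Compare each assay by CYP2C19 loss-of-function carriage in the 128 genotyped patients.

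Repeat the agreement analysis at PRU 230 and VASP 60% to show cutoff sensitivity. Describe the nine events only, separating any before the one-month test, because they cannot establish which assay predicts better.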